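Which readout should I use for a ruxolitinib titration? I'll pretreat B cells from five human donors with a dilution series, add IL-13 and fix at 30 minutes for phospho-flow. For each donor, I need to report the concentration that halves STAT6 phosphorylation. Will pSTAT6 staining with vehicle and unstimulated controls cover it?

Your endpoint is phosphorylation itself, so yes. A second readout matters when pSTAT6 is used to rank donors for a later response, because occasional donors show a strong signal without next-day CD23 induction, although evidence for that is thin. You aren't inferring anything about the next day, and such a mismatch, whatever its cause, wouldn't invalidate your number.

Subtract the unstimulated background, express each dose relative to IL-13 plus vehicle, and fit an inhibition curve for each donor. Go ahead with pSTAT6 alone.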